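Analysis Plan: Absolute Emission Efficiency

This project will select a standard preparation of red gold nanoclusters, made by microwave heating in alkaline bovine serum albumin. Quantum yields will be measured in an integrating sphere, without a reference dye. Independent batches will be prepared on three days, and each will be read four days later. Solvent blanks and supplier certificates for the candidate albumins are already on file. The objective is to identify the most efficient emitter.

We will classify albumins separately by purity and defatting, because a single cleanliness ranking would mix opposing effects. Higher purity helps most, whereas removing fatty acids slightly lowers yield. Our default unsupplemented template will therefore be non-defatted albumin of at least 98% purity.

Each defatted batch of that purity will be halved immediately after synthesis. One half will receive six equivalents of palmitic acid (31 µL of 15 mg/mL ethanolic stock per 20 mg protein), and the other will receive matching ethanol. We anticipate a yield ratio near 1.25. Because generality across suppliers is untested, adoption will require a consistent paired gain.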